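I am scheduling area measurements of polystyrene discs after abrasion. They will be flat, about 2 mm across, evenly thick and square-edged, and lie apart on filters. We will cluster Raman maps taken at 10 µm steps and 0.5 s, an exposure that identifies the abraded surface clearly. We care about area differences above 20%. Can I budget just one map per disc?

Yes. Drawing outlines from classified pixels does raise a question, since any method that discards faint margins makes objects smaller. For fine microplastics, fast maps can lose much of the area and whole particles. Findings differ between labs, so such work calls for a check against optical sizes and longer central spectra.

A large loss requires weak pixels to make up much of the object, though. Your discs have readable faces and a radius of a hundred steps. Even dropping two pixels all round would remove only about 4% of the area, and no disc could disappear.

Go ahead with ordinary mapping. A square enclosing one disc holds about 40,000 points, so allow roughly six hours plus stage overhead, and spend your replication on separate discs.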